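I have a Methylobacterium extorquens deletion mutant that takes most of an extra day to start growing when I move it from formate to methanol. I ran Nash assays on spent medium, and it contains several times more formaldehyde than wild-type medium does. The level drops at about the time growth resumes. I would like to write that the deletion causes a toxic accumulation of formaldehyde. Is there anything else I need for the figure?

Assaying spent medium is the usual approach, but it cannot distinguish cells that overflow from cells that lose metabolites too easily. A lagging mutant can release several times more formaldehyde while its internal pool and viability stay normal, so the matching timing settles nothing.

Restart both strains near OD600 0.2 to get enough biomass during the lag. Every two to three hours, plate for colonies and promptly pellet 5 mL at 16,000 × g. Remove and save all the medium. Bead-beat the pellet in a small, recorded volume of Tris-buffered saline, and spin out the debris.

Incubate 50 µL of lysate with 50 µL of 34 mM alkaline Purpald for 20 minutes, add a fixed volume of 33 mM sodium periodate, and read at 550 nm against fresh standards. Multiply the concentration by resuspension volume and divide by total harvested cell volume.

An internal excess over wild type with falling viability supports toxicity. Normal internal levels and steady counts, with abundant formaldehyde and formate outside, suggest carbon loss. Either interpretation remains correlative, so word your legend accordingly.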